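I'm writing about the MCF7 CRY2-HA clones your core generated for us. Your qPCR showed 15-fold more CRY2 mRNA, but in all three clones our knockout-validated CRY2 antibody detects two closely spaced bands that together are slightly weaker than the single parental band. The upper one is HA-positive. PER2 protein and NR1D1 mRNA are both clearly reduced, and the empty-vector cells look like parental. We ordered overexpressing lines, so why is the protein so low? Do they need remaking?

They probably don't need remaking. Reduced PER2 and NR1D1 in all three clones indicate increased CRY2 activity, and feedback can leave total protein below parental despite abundant mRNA. CRY2-HA inhibits CLOCK-BMAL1, suppressing both endogenous CRY2, your lower band, and the PER proteins that protect CRYs from degradation. Both forms may therefore turn over faster, though that would need a cycloheximide chase to confirm.

Your antibody could also underdetect CRY2-HA if its epitope adjoins the tag. Knockout validation wouldn't reveal that. Check the immunogen and, if it's nearby, reblot with an antibody against another region.

To check for proteasomal turnover or incomplete nuclear extraction, compare four hours with and without 10 µM MG132, lysing directly in SDS buffer and harvesting parental cells simultaneously.

Judge the clones by HA signal and target repression, adding DBP mRNA, and describe them as having increased CRY2 activity without implying increased abundance. Remaking them the same way would probably give the same result. If you need demonstrably higher protein, try brief induction from an inducible version.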